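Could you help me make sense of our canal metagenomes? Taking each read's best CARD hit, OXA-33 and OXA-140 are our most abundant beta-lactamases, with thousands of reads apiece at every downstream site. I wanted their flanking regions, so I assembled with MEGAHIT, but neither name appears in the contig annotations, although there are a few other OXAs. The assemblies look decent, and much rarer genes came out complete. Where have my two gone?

Look for OXA-4 in your contig annotations, because your two are most likely that one gene. In CARD v3.1.4, OXA-33 (768 bp) and OXA-140 (705 bp) are shortened but otherwise identical copies of OXA-4 (831 bp), a member of the OXA-1 family. A short read often matches several such entries equally well, and the best hit is settled by database order or another arbitrary tiebreak. Thousands of reads can pile onto the partial entries, while the assembled gene gets the full-length name. Align both entries against the whole family to check this in your release.

The quickest test is to extract the reads assigned to those two names and map them to all your contigs with Bowtie2 in local mode. If both sets land on the same annotated OXA, you have found your gene. Compare the complete protein with full-length CARD references or run AMRFinderPlus. OXA-4 differs very little from OXA-1, so name it only if the complete gene distinguishes it and the reads agree at those positions. Then count each read once against the full-length gene and note the labels you merged. Until then, report "an OXA-1 family gene, most likely OXA-4."

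If they land on short or unannotated contigs, the gene has probably fragmented or been filtered out. Abundant OXAs often occur as integron cassettes in many different surroundings, which creates branches that break the assembly even when rarer genes come out whole. Search the unfiltered contigs for OXA-4 with BLASTn, allowing partial hits. If little turns up, reassemble 5 to 10% of the reads or try metaSPAdes, since lower depth removes minor variants that tangle the graph.

Also map all reads to full-length OXA-4 and look at coverage. A real gene should be covered from end to end, whereas a pile over one stretch suggests a shared region from something else. In that case, require about 90% identity and 80% gene coverage.

Even once you find it, the flanks may be short. Bandage will show the alternative neighbors in the assembly graph, and read pairs can support the nearest junctions. For longer context, use Nanopore sequencing on one downstream sample, or more cheaply, PCR from the class 1 integron conserved segments into the gene and sequence the products.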